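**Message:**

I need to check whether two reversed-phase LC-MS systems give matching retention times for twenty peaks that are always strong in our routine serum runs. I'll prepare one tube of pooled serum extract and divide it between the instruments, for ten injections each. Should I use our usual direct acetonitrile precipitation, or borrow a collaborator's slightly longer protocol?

**Reply:**

Your preparation throws out a fraction, which can deplete whichever compounds travel with it. That matters when the remainder must represent the original, or when separate preparations are compared. In serum profiling, protein probably drags bound metabolites into the pellet. There I would add formic acid to 1% (v/v) before the solvent, for more signal in both polarities and better precision mainly in positive mode. Less acid, or acid after extraction, won't achieve that.

Your extract may well suffer this loss, but both instruments will sample the same tube, and your peaks are already strong enough to time. Nothing left in the pellet can make the systems disagree. Use your usual precipitation, mix the supernatant, split it, and compare the retention times.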